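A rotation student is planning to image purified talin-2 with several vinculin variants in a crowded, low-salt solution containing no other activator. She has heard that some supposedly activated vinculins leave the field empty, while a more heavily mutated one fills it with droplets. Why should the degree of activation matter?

Droplets appear in these images only if vinculin binds talin, and binding requires vinculin to open. Two contacts fasten its head to its tail. Disrupting both gives droplets, whereas disrupting one or neither does not. One remaining contact may keep vinculin too closed, though the tail mutations also remove positive charge, which might itself favour condensation. Binding alone is insufficient: the D1 fragment fails, probably because it cannot link talin dimers. Since N773A/E775A targets only one contact, she should combine it with K944Q/R945Q/K1061Q in full-length vinculin.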